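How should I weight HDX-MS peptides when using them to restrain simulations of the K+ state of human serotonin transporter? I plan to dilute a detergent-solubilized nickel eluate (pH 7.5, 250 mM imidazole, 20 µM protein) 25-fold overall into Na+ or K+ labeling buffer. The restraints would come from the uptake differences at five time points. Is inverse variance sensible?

Your samples will share a component that your simulations presumably omit, so you are relying on subtraction to erase it. But subtraction removes equal effects, and equal doses can have unequal effects on two states. What remains is reproducible, so variance weighting won't penalize it.

You will be labeling in 10 mM imidazole. In this transporter, imidazole increases exchange in K+ while barely changing it in Na+, and nobody knows why. Your restraints could force spurious motion into transmembrane segments 10 and 12 and the C-terminal helix.

Matched carryover therefore doesn't make these pure ion differences. Run the protein through size exclusion into each target buffer, with the same detergent and lipids, and check that it still binds ligand. Don't just discard suspect peptides, because part of segment 12 also responds to K+ itself. Calculate both restraints and weights from the imidazole-free measurements.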